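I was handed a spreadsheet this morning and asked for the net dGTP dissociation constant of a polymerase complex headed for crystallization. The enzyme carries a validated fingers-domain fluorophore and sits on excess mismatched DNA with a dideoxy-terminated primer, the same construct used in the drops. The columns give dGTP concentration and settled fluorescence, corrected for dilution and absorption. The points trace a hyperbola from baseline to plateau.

A hasty answer would understate affinity if it took an incorporation-rate midpoint for Kd. Slow extension can keep accelerating after the active site fills, possibly because a second nucleotide stimulates chemistry. Could that affect my curve? This primer has no 3′-OH, so there is no chemistry to stimulate, and the readings already reflect equilibrium binding. The blocked complex is also exactly the one they care about. I will fit F = F0 + ΔF[dGTP]/(Kd + [dGTP]), using free dGTP, and report the midpoint as the net Kd for this primer.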